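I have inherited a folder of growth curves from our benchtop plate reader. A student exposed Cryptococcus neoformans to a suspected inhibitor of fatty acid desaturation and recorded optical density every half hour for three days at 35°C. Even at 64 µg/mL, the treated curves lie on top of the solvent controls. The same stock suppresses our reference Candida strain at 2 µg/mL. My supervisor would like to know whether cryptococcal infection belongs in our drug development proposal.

Above all, I need to run this assay in 5% CO2 beside a matched run in air. Our reader exposes cells to about 0.04% CO2, far below the level in tissue. Cryptococcus remodels its membranes under host-like CO2, and an inhibitor of this kind can go from apparently useless to active. Hundreds of time points collected in air cannot reveal that.

1. I will make two plates with RPMI 1640 and 165 mM MOPS at pH 7, covering 0.125 to 64 µg/mL in doubling steps. Serum and Tween 80 stay out because their fatty acids could mask inhibition. Each plate gets blanks, solvent controls and a fluconazole series as a comparator.
2. I will seed both from a single suspension at 1,000 cells/mL in 200 µL per well. The covers must be gas-permeable, since airtight optical film would defeat the experiment.
3. I will keep both at 35°C for 72 hours. If I cannot borrow a reader with gas control, I will use two static incubators and take endpoint readings, so that handling stays the same.
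4. I will check the pH and judge each well against controls from its own atmosphere. CO2 alone can slow growth, and using the air control would credit that slowing to the compound. Poor control growth makes a run unreadable.
5. I will confirm complete inhibition by eye and calculate MIC(air)/MIC(CO2). If the air wells all grow again, the ratio exceeds 64 divided by the CO2 MIC. I will believe a change of fourfold or greater once it repeats.

Cryptococcus earns its place if the CO2 value comes close to our Candida result, and drops down the list if neither condition shows activity. The proposal will give both values with their conditions. Support for this behaviour outside the triazoles is slim and its mechanism is unsettled, so I will promise nothing before the plates are read.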